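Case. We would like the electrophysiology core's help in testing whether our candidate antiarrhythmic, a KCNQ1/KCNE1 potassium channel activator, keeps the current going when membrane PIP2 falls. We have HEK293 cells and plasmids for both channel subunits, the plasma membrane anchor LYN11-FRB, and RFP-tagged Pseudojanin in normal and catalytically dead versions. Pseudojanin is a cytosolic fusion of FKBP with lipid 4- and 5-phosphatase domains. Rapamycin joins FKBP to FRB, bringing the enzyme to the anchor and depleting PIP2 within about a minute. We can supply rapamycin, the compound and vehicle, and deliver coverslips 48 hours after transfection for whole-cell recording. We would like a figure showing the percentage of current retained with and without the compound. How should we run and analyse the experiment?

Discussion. The natural experiment is to record a baseline, add rapamycin and divide the final current by the initial one. That assumes the enzyme does nothing until recruited, but rapamycin only relocates it. Its phosphatases are active throughout expression and can reach the membrane by diffusion, though labs report mixed results on whether this suppresses current before rapamycin.

Could that matter? Depletion within a minute implies a rate of roughly three per minute, while resynthesis, from general knowledge, runs nearer 0.3 per minute. If unrecruited enzyme works at 1% of the recruited rate, resting PIP2 falls about 10%. At 10%, plausible in bright cells, it halves. Those fractions are guesses, but 48 hours is ample to reach either level.

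KCNE1 is known to increase the channel's apparent PIP2 affinity, which might protect the baseline, but I would not rely on that. If much of the current is already gone, percentage retention describes a remnant and exaggerates any leak or endogenous current. Choosing cells with large currents would instead select weak enzyme expression. Rundown and direct rapamycin effects worry me less, because your dead construct will reveal both.

I would therefore cross active or dead Pseudojanin with compound or vehicle, recording the vehicle groups first to compare current density before rapamycin at similar RFP brightness. If active cells start substantially lower, reduce the Pseudojanin DNA until baselines approach the dead control while rapamycin still suppresses the current.

For the main experiment, interleave the four groups, aiming for about ten cells each across three transfections. With MgATP in the pipette, step from −80 to +40 mV for a few seconds every 15 seconds and measure tails at −40 mV. Record a baseline, apply compound or vehicle until stable, then add rapamycin for five minutes, since current may lag behind the lipid.

Calculate retention against each cell's current just before rapamycin, and test whether the compound improves it more with active than dead enzyme, accounting for transfection. Plot absolute pA/pF at each stage beside your percentages, so readers can see that there was a healthy current to protect.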